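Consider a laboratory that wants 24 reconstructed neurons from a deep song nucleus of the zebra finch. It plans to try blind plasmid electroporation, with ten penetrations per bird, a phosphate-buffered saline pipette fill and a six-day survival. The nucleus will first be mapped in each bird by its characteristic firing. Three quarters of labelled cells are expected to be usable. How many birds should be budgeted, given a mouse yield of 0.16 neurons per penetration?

Missing a buried target is the familiar hazard, but mapping each bird takes care of that.

The weaker point is that a success rate is being borrowed for a procedure that opens cells, without matching the medium in which they are opened. During permeabilisation the medium gains access to the cytoplasm. If it is rich in sodium it may disturb ion gradients, though this remains a hypothesis.

The borrowed rate belongs to pipettes filled with potassium gluconate internal solution. With saline, mouse cortical neurons are still detected, but the labelling yield is close to nil. Tadpole neurons tolerate saline, so the outcome in finches cannot be deduced. If they resemble mice, the calculation will promise cells that never appear, while the contact logs look healthy.

The laboratory should adopt the conditions behind the figure, beginning with internal solution containing 125 mM potassium gluconate, at pH 7.3 and 290 mOsm. Each approach should end at an 8–10% rise in resistance, and silent contacts should be kept only if current pulses evoke spikes. The provisional budget is then 24 ÷ (10 × 0.16 × 0.75), or twenty birds, plus three pilots. Those three should be processed first, with cells matched to recorded sites, and the finch yield and usable fraction substituted before any more are ordered.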